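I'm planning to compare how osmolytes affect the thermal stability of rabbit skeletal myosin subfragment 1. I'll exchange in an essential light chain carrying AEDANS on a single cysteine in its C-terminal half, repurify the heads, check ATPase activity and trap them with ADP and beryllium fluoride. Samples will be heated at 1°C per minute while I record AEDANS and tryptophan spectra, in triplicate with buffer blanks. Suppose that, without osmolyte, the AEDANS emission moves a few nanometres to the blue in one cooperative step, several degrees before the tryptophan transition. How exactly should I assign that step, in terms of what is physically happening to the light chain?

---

What does a blue shift tell me? AEDANS has entered a less polar or less mobile environment. The usual reading of a melting curve assumes that a buried probe becomes exposed. That would shift it to the red. So I cannot simply call this step unfolding into water.

Could the light chain be falling off? Its C-terminal half normally grips the heavy chain helix in the lever arm. Release sounds like greater exposure, but does the probe start out buried? Not necessarily. A label on a surface cysteine can be fairly exposed in the complex. Release uncovers the hydrophobic face that held the helix, and the freed lobe can rearrange around the dye. Dissociation could therefore give a blue shift. So could partial melting into a compact globule while the chain stays attached.

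What about the order of events? ADP and beryllium fluoride stabilise the motor domain strongly, and should help the lever arm much less. The tryptophans report on the heavy chain, chiefly the motor. An earlier event at the light chain is therefore plausible. Repurification makes excess free light chain an unlikely source, and the ATPase check guards against grossly damaged heads.

Could aggregation bury the dye? Yes, and I cannot dismiss it. Heated S1 aggregates readily, and a bare lever helix is sticky. Buffer blanks will not reveal this. It also makes the midpoint depend on heating rate.

I would assign the step to a change in the light chain's C-terminal half that shields the probe before the motor melts. My working interpretation is dissociation from the heavy chain with accompanying rearrangement, but I hold that with only modest confidence. Before naming it so, heat the labelled light chain alone and see whether its spectrum matches that of S1 just past the step. Also record light scattering during the ramp. A match without rising scatter would support release, while coincident scatter would suggest burial in aggregates.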